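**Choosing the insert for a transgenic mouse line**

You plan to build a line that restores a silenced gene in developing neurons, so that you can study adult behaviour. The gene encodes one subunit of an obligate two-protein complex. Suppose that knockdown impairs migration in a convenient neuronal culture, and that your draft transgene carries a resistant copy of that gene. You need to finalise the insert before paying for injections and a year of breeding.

**Risk.** An insert carrying only the target may fail even when the phenotype is specific. With ADAT3 knockdown in embryonic mouse cortex, plasmid rescue succeeds only when the untargeted partner, ADAT2, is supplied too. My bet is that the neurons have too little ADAT2 to spare. Your subunit may manage with its endogenous partner, so find out in culture before ordering mice.

**Procedure.**

1. Beside a non-targeting control, set up knockdown with empty vector, resistant target, partner or both.
2. Express the partner and the pair without knockdown to expose overexpression effects.
3. Titrate the target with the partner present, and score migration.
4. Blot both proteins in total and soluble fractions. Less total partner indicates partner loss, while target present in the total but scarce in the soluble fraction indicates insolubility.

**Decision.** If the target alone restores migration, keep your draft insert. If only the pair does, my first try would be a line expressing both. If neither does, hold the order, check dose and expression, and then test an independent knockdown.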